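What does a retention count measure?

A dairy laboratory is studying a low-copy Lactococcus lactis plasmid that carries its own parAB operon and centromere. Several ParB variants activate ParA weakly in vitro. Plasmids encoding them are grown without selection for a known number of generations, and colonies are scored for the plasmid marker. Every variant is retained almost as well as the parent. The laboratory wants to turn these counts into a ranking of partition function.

Usually one ranks these loss rates directly, but genes beside their centromere can mask defects, even when expressed constitutively.

Each generation leaves a proportion 1 − L of carriers, so after n generations the carrier fraction is Fₙ = F₀(1 − L)ⁿ, giving L = 1 − (Fₙ/F₀)^(1/n). Because L registers only failures, weakened proteins that still suffice look normal.

Ranking therefore needs sensitized conditions. Supply each operon from a separate low-copy vector to a centromere-only plasmid, with expression that makes wild type fully stabilizing. Compare L(mutant)/L(wild type) in both layouts, since the amplification is established only for mini-F.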